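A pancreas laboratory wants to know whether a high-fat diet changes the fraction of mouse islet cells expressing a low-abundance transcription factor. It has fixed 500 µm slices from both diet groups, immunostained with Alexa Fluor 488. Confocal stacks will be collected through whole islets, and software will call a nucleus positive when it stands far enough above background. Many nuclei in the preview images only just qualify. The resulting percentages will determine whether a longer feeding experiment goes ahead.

Most people would clear the slices in RIMS and start counting. Consider, however, what produces a count. A nucleus at depth z gives background-subtracted signal

S(z) = A × q × T(z),

where A is its unattenuated brightness in buffer, q is the fraction retained in the medium, and T is optical transmission.

Refractive index matching raises T. But iohexol, like related iodinated contrast agents, lowers q for xanthenes such as Alexa Fluor 488, increasingly with concentration. RIMS contains 80-88%, so borderline nuclei can turn negative, distorting the dimmer group's percentage most.

We therefore want high T from less iohexol. OPTIClear combines 32% iohexol with 25% 2,2'-thiodiethanol and 20% N-methylglucamine (w/v, pH 7-8). Equilibrate for six hours at 37 °C and image promptly in it.

Even then q stays below one, and its value in pancreas needs measuring. At the surface T is nearly one, so identical settings on the same nuclei give

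q ≈ S(medium) / S(buffer).

Select the medium with the highest q that still reveals the deepest nuclei, and immerse both groups equally long.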